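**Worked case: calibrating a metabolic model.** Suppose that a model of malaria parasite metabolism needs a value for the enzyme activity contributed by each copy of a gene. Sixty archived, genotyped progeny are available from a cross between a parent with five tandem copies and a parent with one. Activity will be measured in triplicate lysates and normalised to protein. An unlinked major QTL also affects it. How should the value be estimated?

An effect per copy requires a denominator, and here the denominator belongs to a structure that can change as it is passed on. Tandem arrays can gain and lose units without disturbing adjacent markers. A genotype file can thus be correct about descent and misleading about dose.

The tempting calculation divides the activity difference between haplotype classes by four, the parental difference. If the classes really average three copies and one, the proper divisor is two, and the model receives half the true value. A weak linkage signal might even persuade the modeller to omit the term. Substantial losses can occur within a single parasite cross, although their extent at this locus has to be measured.

The solution is to pair every activity measurement with its own copy count. Split each harvest, using one part for lysate and the other for quantitative PCR against a single-copy reference. Code the major-QTL allele as 0 or 1, and fit activity = a + b × copies + c × genotype + d × copies × genotype. Refit with copies as categories to check for a plateau. If the response is linear, give the model b for one background and b + d for the other, each with its confidence interval.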